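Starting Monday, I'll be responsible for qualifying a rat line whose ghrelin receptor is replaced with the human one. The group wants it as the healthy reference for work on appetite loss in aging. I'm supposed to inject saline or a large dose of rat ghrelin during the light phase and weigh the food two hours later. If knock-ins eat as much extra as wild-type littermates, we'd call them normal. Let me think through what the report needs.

These numbers would come from a dose picked to make rats eat decisively, so a match would tell me that the receptor works under strong stimulation. A humanized receptor can pass such a test and still respond poorly to smaller amounts of the natural agonist. I don't know whether this one does, which is reason to check.

I'll find a small dose of rat ghrelin that still clearly increases feeding in littermates. Then both genotypes get saline, that dose and five times that dose. I'll normalize to each rat's intake over the same hours the day before, making sure the window gives a measurable baseline, and test the genotype-by-dose interaction.

If littermates ignore the small dose, it goes up. If both groups respond maximally throughout, it comes down. No knock-in response at all would send me to a stronger agonist and surface expression.

A gap at only the small dose goes in the report as reduced sensitivity. If submaximal responses agree, I'll qualify the line as normally sensitive to ghrelin.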